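A cell biologist would naturally assume that an enzyme found in most human cells is present in a familiar cell line. Yet HepG2 liver cancer cells make almost no RNA for the chromatin enzyme NSD1. Silencing it there probably yields only noise and side effects, which may be listed as genes under its control.

The general difficulty is that a stock chosen for one virtue is seldom examined for anything else. Its oddities then appear to be effects of the treatment.

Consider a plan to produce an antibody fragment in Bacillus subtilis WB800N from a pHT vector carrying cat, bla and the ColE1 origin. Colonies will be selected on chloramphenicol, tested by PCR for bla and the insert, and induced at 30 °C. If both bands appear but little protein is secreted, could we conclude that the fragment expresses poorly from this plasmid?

WB800N, chosen for its missing proteases, is as unexamined as the cell line, and transformation is the treatment that gets the credit. This time the oddity is additional DNA. A pBR322-derived plasmid sits at ispA, bearing bla, the ColE1 origin, much of tetA, and cat interrupted by neo. The bla band is therefore uninformative, and recombination can put both marker and insert into the chromosome. We might abandon a good construct that was never present as a plasmid. How often this happens is unknown, and low yield does not prove it.

Before judging the fragment, repeat the work in a clean host such as KO7, or look for the plasmid itself. Miniprep candidates and untransformed cells after 30 minutes in 1 mg/mL lysozyme at 37 °C. Interpret yields only from clones whose uncut and digested DNA match the original plasmid, with those bands missing from the host.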